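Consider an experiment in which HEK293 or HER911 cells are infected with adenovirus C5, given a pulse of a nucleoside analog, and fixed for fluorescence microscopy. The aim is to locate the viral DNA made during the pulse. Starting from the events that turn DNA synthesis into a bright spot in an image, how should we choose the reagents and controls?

A spot requires three things: DNA must be synthesized, the analog must enter that DNA, and a dye must report the analog. Darkness therefore implies absent synthesis only when the other two requirements are met.

Begin with the analog. Ethynyl-deoxycytidine (EdC) with copper click completes the whole chain in A549 cells. In HEK293 and HER911, viral DNA is synthesized, yet the same reagents yield no useful signal. The choice must therefore follow the host, and the analog that works in these hosts is 5-vinyl-2′-deoxyuridine (VdU).

Next comes detection. Vinyl groups react with tetrazines, but the conventional dyes XFD488-6MT and 5-TAMRA-6MT fail to reveal this DNA. The intercalator acridine orange–6-methyl-tetrazine (AO-6MT) succeeds, which settles the second reagent.

Finally, assigning a spot to viral replication takes an independent marker, the viral DNA-binding protein (DBP), and judging its brightness takes a VdU-free sample.

The procedure follows. Supply 50 µM VdU between 16 and 20 hours after infection, then fix, permeabilize, and immunostain DBP. Apply freshly prepared 50 µM AO-6MT in PBS for 4 hours at 37°C, and measure the DBP compartments against the VdU-free background.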